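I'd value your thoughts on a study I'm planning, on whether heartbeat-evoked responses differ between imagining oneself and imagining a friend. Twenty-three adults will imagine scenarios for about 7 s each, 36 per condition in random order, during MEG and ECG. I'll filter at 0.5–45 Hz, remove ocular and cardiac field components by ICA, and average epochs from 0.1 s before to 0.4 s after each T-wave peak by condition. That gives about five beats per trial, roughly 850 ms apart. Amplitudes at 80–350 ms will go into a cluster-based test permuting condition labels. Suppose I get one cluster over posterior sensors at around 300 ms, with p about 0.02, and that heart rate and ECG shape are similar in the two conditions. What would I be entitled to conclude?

Similar heart rate and ECG shape, together with ICA and a latency well after the T wave, make a cardiac field explanation unlikely. What I'd wonder about next is whether imagining yourself simply produces different slow brain activity, which any epoch cut from those trials would inherit. Permuting condition labels wouldn't distinguish that from a response to heartbeats.

But how much would survive? A shift sustained over 7 s lies mostly around 0.1 Hz or below, so your 0.5 Hz high-pass removes nearly all of it. Faster rhythms pass the filter, but unless they are locked to the heartbeat, their phases vary across roughly 180 epochs per condition. Even if their power differs, they add noise without a consistent signed difference. Responses to trial onset are sampled at scattered delays, so they are diluted and smeared too. Any remainder should look like a fairly flat offset across the epoch, including before the T-peak, rather than a deflection near 300 ms. You can see that in the difference waveform, and repeating the analysis with surrogate beat times would document it, but I wouldn't expect it to explain your effect.

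So you could reasonably conclude that heartbeat-evoked responses differ between imagining oneself and imagining a friend, with the difference most evident posteriorly at about 300 ms. At p of about 0.02, that is moderate evidence, and it doesn't establish exact timing, a source or a causal role in the sense of self.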